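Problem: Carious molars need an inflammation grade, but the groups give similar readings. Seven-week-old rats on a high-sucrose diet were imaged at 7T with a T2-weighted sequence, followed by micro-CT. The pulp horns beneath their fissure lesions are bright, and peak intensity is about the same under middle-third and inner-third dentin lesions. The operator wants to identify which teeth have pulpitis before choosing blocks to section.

Healthy pulp horns in young rats are almost always T2-bright, and they look much the same under moderate caries. Advancing inflammation widens the bright area without detectably raising its peak, so similar readings are expected.

Remedy: Stage each lesion on micro-CT, and map normal brightness in sound molars of the same age. Then follow the signal through adjacent slices.

- If brightness stays within the horn, record "indistinguishable from normal." Early pulpitis is neither shown nor excluded.
- If it extends further through the coronal pulp, suspect spreading inflammation.
- If a dark zone surrounds an exposure, suspect severe inflammation.

To quantify darkening, divide maximum pulp intensity just beneath the lesion by maximum deep masseter intensity in that slice. Maxima resist stray dentin pixels, and a tight region keeps nearby bright pulp from hiding the loss. Check muscle stability on T2 maps.

Verification: These patterns rest on limited evidence. Make sure that sound teeth kept out of your reference set score negative, and section blocks from every category, including those that look normal.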